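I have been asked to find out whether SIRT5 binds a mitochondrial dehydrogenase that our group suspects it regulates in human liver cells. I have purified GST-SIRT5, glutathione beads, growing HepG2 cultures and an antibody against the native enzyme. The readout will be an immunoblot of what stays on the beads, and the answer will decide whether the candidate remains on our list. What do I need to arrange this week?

Ordinarily I would lyse the cultures as they are, run the pull-down and drop the candidate if its lane were empty. The trouble is that a sirtuin bait can miss a real partner that way. SIRT7 beads take up little endogenous Osterix from mouse MC3T3-E1 cells unless the cells get the sirtuin inhibitor nicotinamide while alive. That benefit isn't established for SIRT5, my enzyme or HepG2, so I need a comparison.

First, I will set up a small pair of cultures, one with nicotinamide and one with vehicle. I can borrow 10 mM for 24 hours, which raises Osterix acylation in primary osteoblasts, and tune it later. Small is sensible because a day of nicotinamide changes how cells function. It must go into the medium, since at lysis it could only protect whatever modifications were left.

Second, I will prepare both lysates alike and reserve an input from each. An input band will tell me the enzyme is there, though nothing about its acylation.

Third, I will incubate 500 µg of each lysate with 30 µg of bead-bound SIRT5, and another 500 µg with GST-only beads. All four tubes rotate overnight at 4°C with no NAD⁺ added, then get five washes.

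Fourth, I will blot eluates and inputs together. For each condition, I subtract the GST-only signal from the SIRT5 signal and divide by that condition's input, scaled to the amount of lysate used. A larger fraction from treated cells would mean that plain lysate under-detects the interaction. It would not prove that the enzyme is a substrate.

I won't substitute a transfection pilot, because Osterix overexpressed in HEK293T cells binds SIRT7 well untreated and gives no warning of the endogenous problem. The candidate stays on our list until I have read both arms.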